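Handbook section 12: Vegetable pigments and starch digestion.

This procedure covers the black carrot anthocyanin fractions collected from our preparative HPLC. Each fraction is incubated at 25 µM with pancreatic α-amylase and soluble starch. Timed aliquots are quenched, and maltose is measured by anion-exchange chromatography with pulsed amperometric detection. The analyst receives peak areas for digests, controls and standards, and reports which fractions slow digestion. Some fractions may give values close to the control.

Black carrot preparations can conceal inhibition when chloronitrophenol release is read at 405 nm, so null results from that assay need a non-optical check. Here, maltose is separated and detected electrochemically. That optical interference cannot arise, and the routine calculation applies.

1. Convert peak areas to concentrations using maltose standards from the same run, because detector response can drift.
2. Subtract the matching enzyme-free blank, since starch and fractions may contribute sugar.
3. Fit maltose against time over the early linear interval, before substrate depletion slows the reaction.
4. Calculate fractional inhibition as 1 − v(fraction)/v(control), using a solvent-matched control to exclude solvent effects.
5. Rank fractions at equal concentration, with replicate uncertainty. Record those matching the control as showing no detectable inhibition at 25 µM. They need no calorimetric confirmation.
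6. Leave out inhibition constants and mechanisms, which a single dose cannot establish.

Laboratories disagree about the potency of black carrot pigments, so an order found elsewhere may not apply. Check yours against cyanidin-3-glucoside in the same batch of digests.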